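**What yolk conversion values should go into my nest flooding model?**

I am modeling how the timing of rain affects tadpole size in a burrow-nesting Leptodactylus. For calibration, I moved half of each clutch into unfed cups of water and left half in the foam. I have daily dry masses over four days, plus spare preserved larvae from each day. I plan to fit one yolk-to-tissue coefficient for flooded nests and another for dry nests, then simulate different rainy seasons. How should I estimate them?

**Best answer**

Masses like yours arise from yolk, tissue built from yolk, and anything a larva has swallowed. Even clean-looking water offers microbes and debris, so unfed tadpoles can have full guts and pass feces within two days while their nest siblings remain packed with yolk. Your flooded coefficient could carry that food into every simulated season.

Before fitting, examine the preserved larvae of both groups from below under a dissecting microscope, opening opaque bellies. Score yolk, foreign gut material and feces separately. Fit only the ages before foreign material appears.

For each clutch and treatment, divide dry tissue gained by dry yolk lost, excluding gut contents from both. This requires dissection, since whole-body masses will not separate them. Emptying the guts of older larvae cannot remove tissue already built from food.

If no early interval survives, model growth in water without attributing it to yolk alone. The evidence for incidental feeding is qualitative and comes from one species, so let your specimens decide, and do not apply a guessed correction.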